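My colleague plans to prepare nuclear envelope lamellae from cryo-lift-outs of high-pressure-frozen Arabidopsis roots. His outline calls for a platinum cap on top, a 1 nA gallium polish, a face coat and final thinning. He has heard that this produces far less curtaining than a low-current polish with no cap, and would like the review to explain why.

That contrast arises from changing two things together, the cap and the current. The full sequence gives continuous platinum and minimal curtains, whereas gentle uncapped polishing falls short. The cap might keep the beam from carving top irregularities into the face, or the stronger polish plus a good face coat might be responsible.

Findings also differ between labs, so he should add sections polished at 1 nA before capping to the same grid and score both sets blind. If capping first is smoother, he should keep it. If both are smooth, he can use either order.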